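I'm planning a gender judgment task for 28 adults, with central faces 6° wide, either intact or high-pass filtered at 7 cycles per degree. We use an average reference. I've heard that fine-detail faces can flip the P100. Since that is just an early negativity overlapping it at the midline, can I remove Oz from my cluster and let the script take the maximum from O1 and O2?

Removing Oz isn't enough, because these faces can produce a negative peak at O1 and O2 too. Overlap is only one possible explanation. Another is a weak P100 leaving a dip against the average reference.

Findings vary between labs, even on whether the high-pass P100 leads or lags and is bigger or smaller, so check yours without presuming an order. Plot the conditions individually, since collapsing them can mask a reversal. Move both to PO7 and PO8, verify positive peaks, and use one window spanning both, past 140 ms if required.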